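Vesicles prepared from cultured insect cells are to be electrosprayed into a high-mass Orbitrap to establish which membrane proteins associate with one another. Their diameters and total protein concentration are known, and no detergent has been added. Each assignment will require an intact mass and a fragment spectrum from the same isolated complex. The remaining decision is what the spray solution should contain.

A usable spectrum depends on two events. First, a complex must escape its lipids before isolation, a process assisted by supercharging. The lipid burden is R = moles of lipid / moles of protein. Synthetic liposomes reach R ≈ 1,000, while native membranes lie near 30–50. Since 1,000/50 = 20, a much milder agent should be sufficient.

Second, weak fragment signals must accumulate. The required spray time is roughly 2,000 microscans multiplied by the time per microscan, for every precursor. Low R also means crowded, aggregation-prone vesicles, so copying a strong liposome additive addresses release while leaving spray lifetime unprotected.

Together, these conditions call for a mild supercharger that stabilizes membranes, and ordinary glycerol is one. Include it at 5% (v/v) in 500 mM ammonium acetate with about 300 μg/mL protein. Near R = 3, supercharging may be unnecessary altogether.

This argument is plausible rather than proven, and it does not fix the percentage. Test insect vesicles with and without glycerol under identical conditions, scoring signal duration and complexes resolved without collision-cell activation.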